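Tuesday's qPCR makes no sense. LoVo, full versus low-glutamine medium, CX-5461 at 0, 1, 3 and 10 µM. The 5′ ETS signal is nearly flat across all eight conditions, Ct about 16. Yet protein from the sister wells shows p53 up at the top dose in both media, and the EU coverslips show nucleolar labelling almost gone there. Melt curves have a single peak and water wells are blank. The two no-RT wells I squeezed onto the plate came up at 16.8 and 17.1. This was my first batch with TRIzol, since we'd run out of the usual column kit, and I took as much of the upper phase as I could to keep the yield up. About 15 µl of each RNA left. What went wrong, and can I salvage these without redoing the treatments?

Your RNA is almost certainly contaminated with genomic DNA, and you can probably rescue it. No-RT wells within about a cycle of your samples mean that DNA supplies roughly half the signal, and possibly nearly all of it in the treated samples. Taking the whole upper phase probably brought over some interphase. With hundreds of rDNA copies per cell, a little goes a long way, and it gives the same melt peak as cDNA. The p53 and EU results say the drug worked.

Treat half of each RNA with DNase and keep the rest at −80 °C. With TURBO DNA-free, use up to 5 µg in 50 µl with 1 µl enzyme for 30 minutes at 37 °C, then add another 1 µl for a further 30 minutes. Finish with the inactivation reagent, taking care not to carry any over. Ordinary DNase I followed by a cleanup column also works. Avoid heat inactivation without EDTA, because magnesium fragments hot RNA.

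Try the full-medium vehicle and 10 µM samples first. Requantify after digestion, reverse transcribe equal amounts with random hexamers, since pre-rRNA is poorly primed by oligo(dT), and run matched no-RT controls. You want those at least five cycles later than the RT wells, ideally ten, and the drug effect should now appear. Then process the rest, with a no-RT for every sample, and rerun your reference genes on the new cDNA.

If the no-RT stays early, dilute the RNA and digest again. If it clears but the response stays flat, check that your primers sit in the short-lived region upstream of the first 5′ ETS cleavage site, roughly the first 400 nucleotides, which tracks transcription best.

You only need new treatments if the RNA proves degraded or too little survives. Next time, take about 400 µl of upper phase per ml of TRIzol and make DNase routine.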